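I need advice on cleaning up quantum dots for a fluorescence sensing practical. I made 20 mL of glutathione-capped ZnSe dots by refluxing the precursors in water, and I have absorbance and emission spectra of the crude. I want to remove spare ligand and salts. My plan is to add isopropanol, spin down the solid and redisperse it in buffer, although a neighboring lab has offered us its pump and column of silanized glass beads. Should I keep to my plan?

Yes, precipitate and spin as you intended.

Adding an antisolvent becomes a mistake when hydrophobic dots in an oil such as octadecene are to be captured on nonporous beads. Loose precipitate fails to stick there, so one loads in methanol and lets the separate oil phase coat the packing. Your dots were made in water, which mixes completely with both methanol and isopropanol. There is no oil phase to preserve, and the borrowed column would have no film in which to hold them.

Stir in isopropanol gradually until the sample stays hazy, trying a small portion first to find the amount. Centrifuge, and set the supernatant aside until you know that the dots have come down. Drain the pellet without drying it hard, then take it up in a measured volume of neutral or mildly basic buffer. Repeat if needed, bearing in mind that excessive washing can strip ligands.

Your yield is the final absorbance times volume over the starting absorbance times volume, read at the first-exciton peak and corrected for dilution. Compare emission at matched absorbance to confirm that brightness has survived.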